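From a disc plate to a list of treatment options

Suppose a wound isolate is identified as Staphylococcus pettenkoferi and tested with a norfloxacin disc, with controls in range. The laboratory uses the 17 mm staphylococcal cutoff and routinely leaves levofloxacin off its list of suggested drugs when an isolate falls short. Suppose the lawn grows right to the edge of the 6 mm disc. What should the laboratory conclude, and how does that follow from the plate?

Norfloxacin diffuses outward from the disc, so its concentration falls with distance. The zone ends where there is too little drug to stop growth. Other things being equal, an organism that tolerates more drug grows closer in. Fluoroquinolone resistance accumulates through mutations in parC and gyrA, which encode targets that norfloxacin and levofloxacin share. A small zone therefore flags likely resistance within the class.

This gives the screening rule: measure the diameter, and treat anything under 17 mm as a positive screen.

In S. pettenkoferi, the trouble lies on the other side of that rule. Levofloxacin-resistant isolates can reach 17 mm or more, so a pass cannot clear the drug without a measured minimum inhibitory concentration. Whether wide baseline zones or weak detection of certain resistance explains this, the error requires a passing zone.

Here growth touches the disc, giving a recorded diameter of 6 mm. The screen has flagged the isolate, and no drug is being cleared. Record a positive screen and leave levofloxacin off the suggested list as usual.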